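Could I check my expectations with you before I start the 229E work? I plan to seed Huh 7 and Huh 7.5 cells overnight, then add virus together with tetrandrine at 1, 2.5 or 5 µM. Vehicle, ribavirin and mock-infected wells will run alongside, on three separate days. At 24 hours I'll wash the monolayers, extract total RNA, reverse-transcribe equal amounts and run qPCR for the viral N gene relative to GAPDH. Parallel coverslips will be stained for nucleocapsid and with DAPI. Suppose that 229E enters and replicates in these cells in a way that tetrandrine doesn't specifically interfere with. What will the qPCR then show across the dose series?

Let me think about what sets that ratio. N relative to GAPDH reflects how much viral RNA has accumulated per unit of host RNA in the cells still attached. If entry and replication carry on as usual, tetrandrine could only shift it indirectly, most obviously by making the cells too sick to support the virus.

Is that likely here? Tetrandrine is cytotoxic at higher doses, but substantial killing of hepatoma cells within a day generally takes roughly 10 µM or more, and you stop at 5 µM. You also wash away detached cells, reverse-transcribe equal amounts of RNA and normalise to GAPDH, so a modest drop in cell number would largely cancel. Your DAPI coverslips would reveal any gross loss anyway.

The two lines may support different absolute levels of virus, so compare each with its own vehicle. Mock wells should have no real N signal, and an effective ribavirin dose should lower it. For tetrandrine, expect an essentially flat series, with N/GAPDH close to vehicle at 1, 2.5 and 5 µM in both lines.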